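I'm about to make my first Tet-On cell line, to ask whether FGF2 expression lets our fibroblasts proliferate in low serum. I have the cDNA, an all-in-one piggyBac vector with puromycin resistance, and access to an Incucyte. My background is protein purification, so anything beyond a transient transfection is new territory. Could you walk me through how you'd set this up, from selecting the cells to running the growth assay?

I'd make a stable pool, plus a matching GFP or empty-vector pool to control for doxycycline effects. First check that you have the separate transposase plasmid, and use low-passage, mycoplasma-free cells in tetracycline-free serum. While cloning, test 0.5 to 5 µg/mL puromycin and choose the lowest dose that kills everything in three to four days.

Transfect six-well cultures with about 2 µg vector and 0.5 µg transposase plasmid, or electroporate if they are primary fibroblasts. Start selection after 48 hours, alongside untransfected cells, and continue for seven to ten days. Freeze early vials, then check FGF2 in both pools by western blot after 48 hours with 0, 10, 100 and 1,000 ng/mL doxycycline. Blot the lysate, because FGF2 lacks a signal peptide and is poorly secreted.

For the assay, seed about 2,000 cells per well in 96-well plates without puromycin, filling edge wells with PBS. Next day, wash and switch to 0.5% serum, or whatever level stalls your parental cells without killing them. Compare both pools with and without doxycycline, including full serum and 10 ng/mL recombinant FGF2 as positive controls. Use four wells per condition, image every three hours for five days, and refresh medium and additives every 48 hours.

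Compare growth rates across three independent runs, and finish each with a nuclear count, since FGF2 changes cell shape and can make confluence misleading. Judge the FGF2 pool against the control pool under each treatment, including no doxycycline. Tet-On can leak, and if a little FGF2 already supports growth, comparing only induced with uninduced cells would hide the effect.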